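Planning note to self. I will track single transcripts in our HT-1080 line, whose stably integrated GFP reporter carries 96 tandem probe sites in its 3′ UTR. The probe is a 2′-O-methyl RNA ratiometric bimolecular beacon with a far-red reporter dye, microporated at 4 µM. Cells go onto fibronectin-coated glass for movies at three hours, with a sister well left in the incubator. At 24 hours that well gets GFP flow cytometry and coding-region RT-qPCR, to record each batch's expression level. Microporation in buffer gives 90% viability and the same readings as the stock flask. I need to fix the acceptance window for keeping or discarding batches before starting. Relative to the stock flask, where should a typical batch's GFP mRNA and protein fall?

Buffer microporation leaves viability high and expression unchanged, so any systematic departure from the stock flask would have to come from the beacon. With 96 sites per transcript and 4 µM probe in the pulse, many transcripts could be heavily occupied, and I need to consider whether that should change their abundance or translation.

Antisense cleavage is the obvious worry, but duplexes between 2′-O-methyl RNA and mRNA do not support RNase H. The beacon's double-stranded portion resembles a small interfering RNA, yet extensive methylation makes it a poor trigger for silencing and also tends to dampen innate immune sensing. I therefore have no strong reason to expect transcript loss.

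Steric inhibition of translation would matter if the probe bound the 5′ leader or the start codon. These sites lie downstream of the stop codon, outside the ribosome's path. Having found no route to knockdown, have I shown that expression stays the same? I have not, because abundance also depends on how fast the message is removed. The stock cells carry a bare array, while mine will carry one covered in modified RNA, and their turnover need not match.

The facts given cannot settle whether that matters. It has been found experimentally for this probe and cell line, though the data are sparse, that doses around 4 µM tend to increase both reporter mRNA and protein at 24 hours, while doses below about 1 µM leave them alone and still detect transcripts well. Protection from decay might be responsible, but that is unproven. A short titration against buffer-only cells would reveal the size of the effect.

I therefore expect both readings to be above stock under the present protocol, and a high value would not mark a failed batch. Since I want to track undisturbed transcripts, I will reduce the dose to about 0.5 µM. I will center the window on stock only after the titration confirms unchanged expression there, using replicate variation for its width. I will also check that spots remain trackable at three hours. I am fairly confident of the direction, but cannot give a fold change.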